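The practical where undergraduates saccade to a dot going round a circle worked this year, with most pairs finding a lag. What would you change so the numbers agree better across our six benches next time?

I would first measure each bench's display delay, using a photodiode or slow-motion video, and correct for it. At a dot speed of 20°/s, a 25 ms difference between monitors produces 0.5° of apparent lag. Match their refresh rates and picture modes too.

Then fix viewing distance with chin rests, require calibration error below 1°, and supply one script that compares gaze with the dot at saccade landing. Use one radius and speed, about 20°/s or less, and score lag as an angle around the circle, since faster dots make saccades scatter and land inside it. Collect about 30 trials in each direction, signing error along the motion, so calibration offsets largely cancel.

Before term, run one demonstrator on all six benches. If those numbers agree, the remaining spread is mostly your students, who really will differ. Have both partners take a turn and pool the class results, so that the spread becomes part of the lesson.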